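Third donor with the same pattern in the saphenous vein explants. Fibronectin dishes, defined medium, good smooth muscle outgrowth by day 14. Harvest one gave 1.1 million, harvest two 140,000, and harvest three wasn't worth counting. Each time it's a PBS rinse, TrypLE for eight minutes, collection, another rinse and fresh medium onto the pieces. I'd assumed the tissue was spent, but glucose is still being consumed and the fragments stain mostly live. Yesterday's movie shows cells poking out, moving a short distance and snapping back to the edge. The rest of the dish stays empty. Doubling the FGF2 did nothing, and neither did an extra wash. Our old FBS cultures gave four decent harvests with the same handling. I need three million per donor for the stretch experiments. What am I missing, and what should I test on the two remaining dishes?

My best bet is that the harvest is stripping your fibronectin. Eight minutes of TrypLE may be enough to digest the coating and the matrix the cells have laid down, rinsing doesn't repair it, and defined medium puts little or nothing back. FBS supplied fresh vitronectin and fibronectin at every feed, which would explain the four harvests. Live cells that reach out and snap back are behaving as though they can't grip, and FGF2 won't fix that.

The runner-up is residual enzyme, since there is no serum to neutralise it, although the failed extra wash argues against that. Cumulative injury to the edge cells from eight-minute exposures is also possible. Spent tissue looks unlikely.

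The fix to try is recoating with the pieces in place. After collecting the cells and rinsing out the enzyme, cover the surface and tissue with 10 µg/mL fibronectin in PBS, about 5 mL per 100 mm dish, for 30 minutes at 37°C. Then replace it with medium. Alternatively, add 10 µg/mL fibronectin to the fresh medium.

Recovery isn't certain in vein explants, so if your two dishes are at the same stage, recoat one and simply refeed the other. Also move a few pieces from each to a freshly coated well, holding them in a thin film of medium or under a coverslip until they attach. Film at 48 to 72 hours and compare outgrowth at a week. If the dishes haven't been harvested yet, move those few pieces before adding enzyme, then harvest as usual and start the comparison.

If cells spread and advance on the recoated dish while the refed one stays bare, you have your answer. If only the transferred pieces grow, recoating was insufficient, or moving them or exposing a new edge is what helped. If none do, give a few 10% FBS to check that they can still produce cells.

If it works, recoat after every harvest for future donors, with transfer to fresh coating as the fallback. Count only on harvest one until you've measured the recovery. Your surest route to three million is expanding that harvest on fresh fibronectin, since 1.1 million needs only about one and a half doublings. Keep the passage number matched across donors for stretching.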